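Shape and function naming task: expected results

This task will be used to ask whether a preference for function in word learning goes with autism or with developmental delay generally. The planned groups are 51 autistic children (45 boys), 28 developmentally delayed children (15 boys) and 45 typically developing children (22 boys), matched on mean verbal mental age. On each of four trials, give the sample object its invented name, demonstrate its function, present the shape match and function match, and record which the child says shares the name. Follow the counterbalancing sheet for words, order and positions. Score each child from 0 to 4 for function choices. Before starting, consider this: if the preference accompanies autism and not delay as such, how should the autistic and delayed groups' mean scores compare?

The groups differ in sex composition. Boys make up 88% of the autistic group, against 54% of the delayed group and 49% of the typical group, so any tendency for boys to choose by function would look like an effect of autism.

Its contribution would be the sex difference in scores multiplied by the difference in the proportion of boys, which is about 0.35 for the two clinical groups. Even if boys averaged half a point more than girls, the group means would separate by less than 0.2 on the four-point range. Producing a one-point gap would require boys and girls to differ by nearly three choices out of four. There is no good reason to expect anything like that in children of similar verbal ability, and the most obvious route for a sex effect, the pace of language development, is largely covered by matching on verbal mental age. The imbalance is therefore very unlikely to create or conceal a substantial difference.

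If the preference accompanies autism, the autistic group should have the higher mean function score. A preference for function would put that mean above the chance value of 2, while the delayed group should score lower, close to the typically developing children. If delay itself were responsible, the two clinical groups would instead score alike, with both above the typical group.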